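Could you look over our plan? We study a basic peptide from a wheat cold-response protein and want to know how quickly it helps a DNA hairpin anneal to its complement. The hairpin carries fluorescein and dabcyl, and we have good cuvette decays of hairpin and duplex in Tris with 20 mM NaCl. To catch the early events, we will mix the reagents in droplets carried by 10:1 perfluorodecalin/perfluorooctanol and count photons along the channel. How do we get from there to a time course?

Change the buffer first. In this carrier, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette, and your fit could credit that distortion to the peptide. The droplet interface is implicated, but the mechanism is unresolved.

1. Begin with 1 µM hairpin in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Feed this buffer to every aqueous inlet so that mixing cannot lower the salt. You should not need aqueous detergent.

2. Record hairpin and annealed duplex in both cuvette and droplets, with and without peptide. Dilute peptide and DNA before combining them to avoid aggregation.

3. Compare the individual components. As rough guides, accept differences of 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a reduced chi-squared below 1.1 in a shared fit. This check matters because support for 150 mM is limited to one hairpin, dye pair and carrier.

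4. If the formats disagree, raise the salt in both until they converge. If they never do, or your peptide needs low salt, try a better-passivating surfactant and revalidate. Confirm that the peptide still binds in your final buffer.

5. Flow equilibrated samples and measure at several positions. Their decays must stay constant, or drift will pass for kinetics.

6. Run the reaction, taking time as distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, to obtain the product fraction α. Fix both validated references, each with amplitudes summing to one. This assumes that the hairpin conformers interconvert much faster than they react.

7. If systematic residuals come and go, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across all curves. Resolution near 10 ps can expose a lifetime near 50 ps. Cross-check with longer stopped-flow traces, since a bright intermediate can look like product.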